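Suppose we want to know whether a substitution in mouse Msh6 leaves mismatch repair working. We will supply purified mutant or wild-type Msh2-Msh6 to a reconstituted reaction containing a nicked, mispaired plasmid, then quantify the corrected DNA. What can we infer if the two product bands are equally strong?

Most people would infer proficiency. However, product depends on endonuclease activation, and activation can depend on salt. Yeast Msh2-Msh6-S1036P works at 100 mM KCl but falters at 140 mM, where wild type holds. That solitary example leaves mouse proteins an open question.

It follows that equality in one buffer cannot guarantee equality in another. So calculate mutant/wild-type ratios for repair and direct nicking at both 100 and 140 mM total KCl, counting salt from stocks and subtracting endonuclease-free background. If only the mutant drops, report salt sensitivity. If wild type works and all four ratios are near one, conclude proficiency under those conditions.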